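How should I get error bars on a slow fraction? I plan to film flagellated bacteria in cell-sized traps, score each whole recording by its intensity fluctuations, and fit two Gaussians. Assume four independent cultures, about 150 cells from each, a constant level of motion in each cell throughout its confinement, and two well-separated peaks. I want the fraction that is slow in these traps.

Best answer: Error bars only help if one score per individual is a fair summary. It stops being fair when individuals change state, because a passing phase then gets counted as a kind. Trapped bacteria often do this, and good swimmers filmed during slow spells inflate the slow fraction in every replicate.

That error requires switching, however, and each of your cells holds one level. Sliding windows would give you the same classification, so whole-recording scores are adequate. Fit your two Gaussians and report the lower one's weight. For the interval, resample cultures, then cells within each chosen culture, and refit each time.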